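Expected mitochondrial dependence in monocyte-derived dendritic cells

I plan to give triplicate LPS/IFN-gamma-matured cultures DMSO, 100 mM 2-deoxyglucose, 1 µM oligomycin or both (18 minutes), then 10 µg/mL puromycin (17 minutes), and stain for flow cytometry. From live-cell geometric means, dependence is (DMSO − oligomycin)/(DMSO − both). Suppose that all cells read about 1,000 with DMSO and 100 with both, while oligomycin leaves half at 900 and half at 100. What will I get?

I can imagine getting tight triplicates, a good DMSO signal and a clean floor with both inhibitors, yet describing these cells wrongly. Those controls establish the ends of the scale. They cannot tell me whether one summary value represents the oligomycin sample, so I need to look at that step.

With half the cells at 900 and half at 100, the geometric mean is the square root of 900 × 100, which is 300. The formula then gives (1,000 − 300)/(1,000 − 100), or about 78%.

If I take the halves separately, the cells at 900 have a dependence of 100/900, or 11%, and those at 100 have a dependence of 900/900, or 100%. Their average is about 56%, which is also what I get from the arithmetic mean of 500. The geometric mean therefore adds about 22 percentage points, because averaging logarithms gives the dim cells extra pull. The uniform DMSO and double-inhibitor samples suffer no such distortion, so nothing cancels it.

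Would hidden subpopulations really matter? With a modest spread around one peak, they would hardly change the reading. Here the peaks are equally populated and ninefold apart, so the problem follows directly from the numbers. Even 56% describes no actual cell, and a median would fall unstably in the gap between the peaks.

I will get about 78% from the planned calculation, but reporting that alone would mislead. I would show the oligomycin histogram, gate its two peaks, and report that half the cells are about 11% dependent and half are fully dependent on mitochondrial ATP production for translation. The uniform controls let me use the same 1,000 and 100 for both groups. If I need one culture-wide figure, I would give 56% from arithmetic means alongside that split.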